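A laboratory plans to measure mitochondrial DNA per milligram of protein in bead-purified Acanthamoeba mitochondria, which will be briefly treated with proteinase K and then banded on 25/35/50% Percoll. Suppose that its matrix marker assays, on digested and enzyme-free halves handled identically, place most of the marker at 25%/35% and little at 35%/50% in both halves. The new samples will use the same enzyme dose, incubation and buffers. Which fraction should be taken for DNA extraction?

Begin with what makes a band. A particle sinks through any layer less dense than itself and halts on the first that is denser. Mitochondria resting at 25%/35% therefore have a density between those of the two solutions. If their density rises even slightly above that of the 35% layer, they travel on to the next boundary.

It follows that a treatment applied before loading can invalidate a collection point learned from untreated material. Brief proteinase K digestion is known to do this to bead-purified Acanthamoeba mitochondria, which move to 35%/50% while both membranes retain an intact appearance in electron micrographs. Without further information, that would be the place to plan on collecting.

Now add what a matrix marker tells us. It travels inside the mitochondria, so its distribution reports where they are. This laboratory has assayed both interfaces under its own digestion conditions, and the treated mitochondria are at the upper one. The dose needed for the shift is not established, and there is no reason to override a direct measurement with an expectation drawn from other preparations.

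The procedure is thus to reproduce the conditions of that measurement.

1. Prepare the same isotonic steps as before. The standard recipe, from the bottom upward, is 2 mL of 50%, 2 mL of 35% and 4 mL of 25% Percoll in 0.28 M sucrose.
2. Remove inhibitors and digest with the laboratory's dose, time and temperature unchanged.
3. Chill, stop the enzyme, dilute, pellet and gently resuspend exactly as for the marker assay.
4. Load and repeat the same spin, ordinarily about 42,000 g for 60 minutes at 4 °C in swinging buckets.
5. Identify the main band by eye, then remove about 2 mL.

The DNA should be extracted from the 25%/35% fraction, where the marker places the mitochondria.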